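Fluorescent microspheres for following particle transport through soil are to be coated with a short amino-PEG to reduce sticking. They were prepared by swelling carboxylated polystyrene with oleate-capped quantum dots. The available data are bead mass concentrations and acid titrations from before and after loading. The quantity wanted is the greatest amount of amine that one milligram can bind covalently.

Write the titrated total as T = C + U, where C counts couplable groups and U counts those that only protons reach. Loading leaves dots at the surface. Suppose they block B sites, which still titrate, and their oleate adds L uncouplable groups. The total becomes T + L, while capacity becomes C − B. Neither titration nor the original C reveals B. This mechanism is inferred, but the loss can approach two-thirds, so we need a signal produced by coupling on the loaded beads.

Activate them with excess EDC/sulfo-NHS, attach the pyridyl disulfide amine N-APPA at increasing doses until saturated, and wash. Each reacted site now holds one reporter. Treatment with about 4 mM TCEP for 45 minutes frees one 2-thiopyridone from each. Since beads scatter and absorb, pellet them, wash twice and read the pooled liquid at 343 nm.

By Beer's law, blank-corrected absorbance A over l cm gives a molarity of A/(8,000l). A volume of V mL therefore holds 10⁶AV/(8,000l) nmol, and m mg of beads has a capacity of 10⁶AV/(8,000lm) nmol/mg. A no-EDC control checks for adsorption. The bulkier PEG may bind less.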